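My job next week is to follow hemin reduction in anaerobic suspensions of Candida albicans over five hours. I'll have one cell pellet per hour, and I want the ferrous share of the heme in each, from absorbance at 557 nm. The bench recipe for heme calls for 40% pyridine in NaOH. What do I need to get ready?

I need a weaker extractant. At 40% pyridine, the ferrous signal from these pellets creeps upward, and I'd mistake that for work done by the cells. At 10–20% it stays roughly level.

Inside the chamber, I'll give each pellet 1–2 minutes in deoxygenated 10% pyridine in 0.2 M NaOH, without ferricyanide. I'll spin out the cells, bring the supernatant to 20% pyridine, and read it sealed. My percent reduced is 100 times the corrected A557 before dithionite divided by that after. I'll make the 10% reagent fresh that morning.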